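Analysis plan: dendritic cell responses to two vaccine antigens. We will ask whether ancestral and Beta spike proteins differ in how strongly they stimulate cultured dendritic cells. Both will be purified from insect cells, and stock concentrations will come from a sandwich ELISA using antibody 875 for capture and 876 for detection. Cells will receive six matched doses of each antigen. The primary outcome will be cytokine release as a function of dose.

Dose assignment. Each stock will be quantified against a standard of the same variant. This assay reports about a quarter of the ancestral spike present when Beta is the calibrator. Under a single Beta calibration, ancestral wells would therefore receive roughly four times their nominal dose, and a dosing error could pass for greater potency.

Reference materials. Both standards will be intact, purified insect-cell proteins, prepared and stored like the test stocks, with concentrations assigned by A280. Standards and stocks will be titrated in duplicate on a single plate.

Acceptance. A separate preparation of each variant, also quantified by A280, must read within our chosen tolerance of 20% on its matching curve before dosing begins. Close replicates and parallel curves will not substitute for this requirement, as a constant proportional bias preserves both.

Primary comparison. Cytokine release will be fitted against the logarithm of the calibrated dose. We will report a difference in potency only if the response curves differ with each antigen's doses assigned from its own standard.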